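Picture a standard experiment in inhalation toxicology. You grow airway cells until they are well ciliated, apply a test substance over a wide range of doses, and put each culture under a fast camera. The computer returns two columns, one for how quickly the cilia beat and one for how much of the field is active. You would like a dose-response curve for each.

You may be tempted to let the second column vouch for the first. But they share the same pixels, and both can bounce back at doses that kill most cells. So ask about survival first. Run a metabolic assay on every filmed culture. If viability is low, and enzyme release, barrier failure or histology agrees, call that culture cytotoxic and fit neither number. Half of the vehicle signal is a starting boundary, although it is unvalidated and needs checking against your own pilot histology. Then build your curves from the survivors.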